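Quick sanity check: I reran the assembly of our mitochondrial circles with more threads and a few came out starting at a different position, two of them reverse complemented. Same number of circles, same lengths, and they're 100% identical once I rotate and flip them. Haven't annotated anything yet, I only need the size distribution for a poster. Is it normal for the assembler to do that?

Yes, that's normal. A circle has no natural start and either strand is an equally valid way to write it, so the assembler chooses both arbitrarily. Changing the thread count can change the order in which it processes the data, and with that where each circle gets opened and which strand is reported.

With the same number of circles, the same lengths and 100% identity after rotating and flipping, you have the same assembly twice. The size distribution is unaffected, so go ahead and use either run for the poster.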